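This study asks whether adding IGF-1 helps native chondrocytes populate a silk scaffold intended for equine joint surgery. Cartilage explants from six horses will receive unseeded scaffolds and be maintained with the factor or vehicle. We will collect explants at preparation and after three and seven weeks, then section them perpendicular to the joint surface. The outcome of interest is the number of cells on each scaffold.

Scaffold counts will be interpreted jointly with cartilage erosion. During prolonged culture, a loosening surface appears to liberate chondrocytes, so counts alone could favor whichever arm degrades faster. Evidence varies among laboratories and may not transfer to horses or silk. We will therefore begin by estimating the relationship in our own samples.

A masked reader will count scaffold cells and rate the full articular surface in the same section as smooth (0), missing its lamina splendens (1), moderately eroded (2) or completely lost (3). Freshly fixed tissue will establish handling damage. Interior cells and outgrowth over the cartilage will be recorded separately.

Each explant will contribute one summary, with horse as a blocking factor. We will plot both outcomes by arm and week, and report the unadjusted difference alongside an exploratory comparison at similar erosion and time. If grades scarcely overlap, we will state that attraction cannot be distinguished from release.

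Higher counts with greater erosion will suggest release, while lower counts with better surfaces will suggest protection. Higher counts without greater erosion will support recruitment, subject to possible proliferation.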